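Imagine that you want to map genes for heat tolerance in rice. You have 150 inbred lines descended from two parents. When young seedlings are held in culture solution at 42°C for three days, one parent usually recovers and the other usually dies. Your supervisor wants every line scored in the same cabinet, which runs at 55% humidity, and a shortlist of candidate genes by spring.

Now, a map finds genes for whatever killed your plants. What kills them here? Quite possibly thirst. The roots are underwater, but when transpiration exceeds uptake for days, the shoot dries out anyway. You could spend a year searching for chaperones beneath a peak that controls stomata.

So start with the parents. Heat both at 55% and near saturation, keep the solution replenished, and count survivors ten days later. Choose a duration that avoids all living or all dying. You might expect muggy air to be worse, since leaves lose evaporative cooling. For these seedlings, predict the reverse. That prediction has a narrow genetic basis, so verify it, following leaf temperature and water content for at least 36 hours.

Does the parental gap narrow in humid air? Then your score partly measures water retention, and you should map at both humidities. For loci that fade near saturation, shortlist genes affecting water balance. For loci that persist, consider other protection, such as the heat shock response. Your humidity setting helps decide which genes you find.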